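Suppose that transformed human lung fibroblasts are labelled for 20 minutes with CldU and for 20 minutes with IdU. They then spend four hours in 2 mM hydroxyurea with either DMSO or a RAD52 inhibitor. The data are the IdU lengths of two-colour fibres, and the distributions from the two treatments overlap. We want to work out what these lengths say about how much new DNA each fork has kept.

Begin with what produces the signal. When a fork reverses, its two nascent strands pair to form an arm. Let each carry an IdU tract of length L, and let resection remove lengths a and b from them, starting at the tip. A position stains if either strand remains, so ideally:

**Visible length = L − min(a, b).**

If only one strand is attacked, b is zero and we see L, however large a becomes. Overlapping distributions therefore cannot demonstrate protection.

Now remove all unpaired DNA with S1 nuclease. A position in the arm survives only if both strands remain:

**Digested length = L − max(a, b).**

The difference, |a − b|, is the hidden loss. We therefore need both measurements.

1. Prepare stalled DMSO and inhibitor cultures, each with and without 50 µM mirin to inhibit MRE11. Add unstalled controls and duplicate everything.
2. To admit the enzyme, permeabilise attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse with PBS and then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
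4. Give one duplicate 20 U/mL S1 and the other buffer for 30 minutes at 37°C.
5. Rinse with S1 buffer and then 0.1% BSA in PBS. Scrape, pellet, lyse, spread and stain.
6. Compare IdU lengths in two-colour fibres with identically processed DMSO controls. S1-dependent shortening that mirin rescues supports resection by MRE11.

The derivation assumes that there are no daughter-strand gaps or breaks. Gaps expose parental DNA, so compare non-denaturing IdU staining after a 20-minute pulse (nascent) and after 24 hours plus a two-hour chase (parental). Degradation predicts a mirin-sensitive rise in nascent signal. Use neutral comets to choose a time before breakage.

Evidence that RAD52 inhibition behaves this way is narrow, so measure the effect in your own replicates.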